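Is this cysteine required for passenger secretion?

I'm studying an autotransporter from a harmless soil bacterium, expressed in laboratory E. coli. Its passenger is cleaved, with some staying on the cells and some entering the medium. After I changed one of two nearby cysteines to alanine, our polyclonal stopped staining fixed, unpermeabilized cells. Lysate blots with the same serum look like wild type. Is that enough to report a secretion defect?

No. A secreted, fully functional passenger can give exactly that pattern. Your blot presents unfolded protein, whereas staining may rely on just a few epitopes exposed after folding and fixation. One substitution can hide them all, probably through a conformational change. Evidence on this is sparse and its frequency is unknown, so test your mutant directly.

Since your passenger is shed, filter the culture supernatant, precipitate it and blot with your serum. Correctly cleaved passenger supports export, provided a lysis control is clean.

For a second test, expose unfixed cells at 10^9/mL to 20 µg/mL proteinase K at 37°C. Time the reaction so wild-type passenger goes and a protease-sensitive periplasmic marker stays. Stop it and blot with an untreated sample. Loss of mutant passenger places it outside. You can also stain for a FLAG tag inserted away from the cysteines.

Report a defect only if release, digestion and surface tag staining are all absent, and the protease does destroy the protein in permeabilized cells. If the tests conflict, leave the question open.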